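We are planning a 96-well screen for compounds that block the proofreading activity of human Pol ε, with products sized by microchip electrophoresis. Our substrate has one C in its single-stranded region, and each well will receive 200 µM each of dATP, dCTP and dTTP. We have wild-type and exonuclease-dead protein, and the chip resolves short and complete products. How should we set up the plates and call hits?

Ordinarily you would pick wells with increased read-through, but on your substrate even a perfect inhibitor might show nothing. Uninhibited Pol ε already bypasses C at about the exonuclease-dead level, with A as its main insertion.

Replace the substrate before screening. Try a unique G without dCTP, a unique T without dATP and a unique A without dTTP. Experience differs among labs and covers few sequences, so run both proteins on these and on your original, then choose the widest reproducible gap.

Stay at 200 µM for each supplied nucleotide, as dropping to 5–35 µM can close that gap. Match the proteins for polymerase activity and load several hundred DNA molecules per enzyme. In the pilot, sample at 37 °C each minute through minute four, and compute complete product as a percentage of complete plus stalled product. Select a stopping time at which this percentage is still flat and most primer is unused.

Put both proteins with solvent alone on every plate. Call hits where wild type shifts towards the exonuclease-dead value, and confirm them by mismatched-primer excision without dNTPs.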